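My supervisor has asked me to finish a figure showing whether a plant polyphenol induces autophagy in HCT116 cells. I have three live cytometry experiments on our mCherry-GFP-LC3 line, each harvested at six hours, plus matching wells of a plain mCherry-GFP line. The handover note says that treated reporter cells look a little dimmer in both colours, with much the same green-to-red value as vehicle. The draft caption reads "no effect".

Both colours dimmed, and that catches my eye. Acid quenching of GFP followed by digestion of mCherry would do that while leaving their ratio flat. So could nonspecific dimming, which the plain line will reveal.

I will express each channel as a fraction of vehicle, divide by the plain line's corresponding fraction, and subtract from one. Green then gives autolysosome formation, and red gives degradation.

Red does not fall this early in everyone's hands, so before rewriting the caption I will test whether bafilomycin largely abolishes both drops in ours.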